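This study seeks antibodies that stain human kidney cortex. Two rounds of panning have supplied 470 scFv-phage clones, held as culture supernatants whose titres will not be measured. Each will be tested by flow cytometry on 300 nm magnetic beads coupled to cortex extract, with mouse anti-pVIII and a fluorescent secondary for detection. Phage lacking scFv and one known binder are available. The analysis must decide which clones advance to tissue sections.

One threshold must serve every titre, so anti-pVIII will be added before any spin or wash. Washing first leaves nonspecifically stuck phage available for staining, which can make high producers resemble binders. Retained free phage probably absorb the excess antibody, although this explanation is untested.

After overnight binding at 4°C, each bead and phage mixture will receive anti-pVIII at 1 µg/mL and be shaken for one hour at room temperature. Beads will then be pelleted, washed once in PBS and stained with secondary at about 4 µg/mL.

Because support comes from one system, we will first run control phage from 10^8 to 10^10/mL with and without the early wash. The workflow with the flattest, least variable background will be adopted, provided the known binder remains detectable.

Each clone's score will be its geometric mean fluorescence over 10,000 events divided by the average across the control series. Clones reaching an arbitrary cutoff of two will be titred, sequenced and tested on sections. Scores will not be interpreted as affinities.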